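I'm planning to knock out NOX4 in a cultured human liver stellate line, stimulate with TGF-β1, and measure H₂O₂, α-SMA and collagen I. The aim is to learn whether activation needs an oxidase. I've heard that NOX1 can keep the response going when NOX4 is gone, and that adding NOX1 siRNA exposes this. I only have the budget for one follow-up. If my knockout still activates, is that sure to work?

Most people would first compare each genotype with its own vehicle control, see activation without a peroxide rise, and rule oxidases out. That can mislead, because NOX1 can sustain activation without any increase in its expression.

Silencing it is your best bet, but it isn't guaranteed. In hTERT-HSC and LX2 cells, both oxidases must be depleted to block induction. Results differ between labs, however, so your experiment has to establish this in your own cultures.

1. Give control and knockout cells vehicle or 2 ng/mL TGF-β1. Run Amplex Red at 24 hours and measure the markers at 48 hours.
2. Express peroxide as H₂O₂ / (mg protein × hours), and compare genotypes directly. Fold changes would conceal a higher baseline, which is known to occur in pooled CRISPR-edited hTERT-HSC but may not in your line.
3. Survey the other oxidases and their partners, including p22phox, by RT-qPCR and immunoblot. Any detectable oxidase remains a candidate.
4. If funds allow, screen with 2.5 µM diphenyleneiodonium and check viability. It inhibits other flavoproteins too, so it cannot replace the genetic test.
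5. Repeat the stimulation in both genotypes after scrambled or NOX1 siRNA, verifying that the protein is lost. Transient silencing is practical, while a stable double knockout may be hard to get.
6. Confirm with single and combined knockdowns in unedited cells and in a second line.

You can report redundancy if combined depletion impairs induction and neither single depletion does. Peroxide that stays high suggests another source, and independence is worth considering only when induction survives with peroxide low.

Spend your follow-up on NOX1 siRNA, with absolute peroxide rates measured alongside the markers.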